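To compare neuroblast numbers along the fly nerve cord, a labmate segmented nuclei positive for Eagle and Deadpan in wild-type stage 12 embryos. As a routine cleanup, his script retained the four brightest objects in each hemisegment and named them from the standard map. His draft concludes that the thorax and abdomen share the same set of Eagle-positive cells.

The cleanup forces that conclusion. Four is right for the abdomen, including the NB6-4 glioblast, but thoracic hemisegments contain five, so the script discards a real neuroblast. He should remove the cap and recount in embryos also stained for Msh and Engrailed. Among the three Engrailed-negative thoracic cells, the Msh-positive one at the map's NB3-3 position is the extra cell, for now called NB3-4. The name NB3-3 belongs to its Msh-negative lateral neighbour. Any fifth object deserves a marker check before it is deleted.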